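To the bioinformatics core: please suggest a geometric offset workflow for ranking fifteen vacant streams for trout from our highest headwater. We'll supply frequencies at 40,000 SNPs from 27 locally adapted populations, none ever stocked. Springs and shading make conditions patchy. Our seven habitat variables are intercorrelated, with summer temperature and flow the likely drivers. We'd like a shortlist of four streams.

Hatchery ancestry often complicates trout analyses, but with no stocking we can put that aside. Our design is governed by the small number of populations relative to the partly redundant predictors. Under those conditions, a model that holds everything else constant has little variation left for estimating each effect, and its coefficients become unreliable.

Your 40,000 SNPs don't cure this, because each has only 27 observations, and the offset squares the errors before averaging them. A joint fit would probably penalize streams unevenly, and your shortlist could be worse than one drawn from habitat distance alone.

We therefore propose seven latent factor mixed models, one per standardized variable, using every SNP that passes quality and frequency filters. Their effect sizes will form the columns of a single matrix B. Each stream's offset will be dᵀBᵀBd/L, where L is the SNP count and d the scaled difference from your headwater. The double-counting this introduces appears to be the lesser problem, though only simulations support that. We'll mark streams whose rank shifts under leading environmental components, Euclidean distance or omission of a population, and send you the four lowest offsets from the stacked matrix.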